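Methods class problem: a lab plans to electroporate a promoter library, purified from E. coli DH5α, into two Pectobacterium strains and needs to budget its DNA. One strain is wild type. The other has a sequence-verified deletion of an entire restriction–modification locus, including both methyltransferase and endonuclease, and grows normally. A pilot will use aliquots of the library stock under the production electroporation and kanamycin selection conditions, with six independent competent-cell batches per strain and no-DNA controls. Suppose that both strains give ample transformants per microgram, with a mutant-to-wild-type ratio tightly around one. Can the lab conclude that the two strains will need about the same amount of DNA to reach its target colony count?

Your pilot counts cells that survive the pulse and form colonies on kanamycin, per microgram of DNA added. That is also the quantity you are budgeting for, so the issue is whether anything could make the counts match in the pilot but diverge in production.

Spontaneous resistance, contamination or weak selection could give similar counts regardless of transformation, but your no-DNA controls would expose those. One unusually good cell preparation could hide a real strain difference, but that will not explain a tight ratio across six independent batches per strain. Two strains can also look alike when both sit at the detection limit, which ample yields exclude. Saturating DNA could mask a difference that appears at lower doses, but you are using the production conditions, so the comparison applies at the dose you will use, and you can scale by adding electroporations.

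You might have expected the deletion to help, since DNA from DH5α could lack the methylation that protects it in the wild type. A ratio near one could mean that the system is inactive under these conditions, that the plasmids lack its sites, or that E. coli methylation happens to protect them. The pilot cannot distinguish these explanations, but all give the same DNA requirement. A stand-in plasmid might have differed from the library in sites or methylation, but you tested the library stock itself. A few promoter inserts could still be restricted in the wild type, although any loss large enough to matter for total colony count would have moved the ratio.

So yes, you can conclude that the two strains will need about the same amount of this library, with little risk of underbudgeting either one relative to the other. Divide the target colony count by the measured transformants per microgram and proceed as usual.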